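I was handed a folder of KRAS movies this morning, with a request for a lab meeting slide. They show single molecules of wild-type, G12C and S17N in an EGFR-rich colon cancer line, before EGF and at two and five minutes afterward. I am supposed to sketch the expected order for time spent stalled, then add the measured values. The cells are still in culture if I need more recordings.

A quick sketch based on activity would put S17N last, when it could well come first. A stall can come from any slow partner, and S17N hangs on to the activator SOS1. With EGF present, SOS1 can be trapped around twice as much as BRAF, which binds active KRAS. My tentative order is therefore S17N, G12C, wild-type.

To support that, I need SOS1 and BRAF movies at the same time points. Then I can estimate Σ pᵢfᵢ, with pᵢ the share of time free or bound to each partner and fᵢ the trapped fraction in that state.

For the measured values, I'll keep tracks of ten frames or more and count stays of at least five frames within a 50 nm radius, provided the frames are 33 ms and our precision allows it. I'll plot trapped time over tracked time for each time point, with starved wild-type as the floor.

This order doesn't turn up in every lab. I'll label the SOS1 explanation provisional until I've checked GTP loading, colocalization and the effect of SOS1 knockdown.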